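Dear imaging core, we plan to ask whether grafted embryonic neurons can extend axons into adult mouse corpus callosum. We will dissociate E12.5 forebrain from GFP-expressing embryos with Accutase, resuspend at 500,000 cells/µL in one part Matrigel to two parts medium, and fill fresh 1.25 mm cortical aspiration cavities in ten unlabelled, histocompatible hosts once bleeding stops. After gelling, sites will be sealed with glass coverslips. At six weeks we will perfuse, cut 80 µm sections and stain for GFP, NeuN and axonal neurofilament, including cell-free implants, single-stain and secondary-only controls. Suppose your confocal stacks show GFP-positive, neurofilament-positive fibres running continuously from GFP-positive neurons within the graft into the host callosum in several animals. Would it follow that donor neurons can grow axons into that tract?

GFP staining reports where the protein is, so the first issue is whether anything besides a donor axon could produce a green fibre in the callosum. Aspiration wounds accumulate autofluorescent macrophages and blood breakdown products, and damaged tissue can bind antibodies nonspecifically. These sources generally give granular or diffuse signal, however, and would also appear around cell-free implants. The single-stain and secondary-only controls address bleed-through from neurofilament labelling and stray secondary binding.

A more serious possibility is that donor glia, which E12.5 progenitors can generate, extend green processes along host axons. Limited axial resolution could merge the two into an apparently double-labelled fibre. Yet if no donor axons had entered the tract, such profiles should end locally or lead back to glial cell bodies. They would not run continuously from NeuN-positive graft neurons. Sectioning at 80 µm will sever many real connections, but that leads to undercounting and does not weaken those successfully traced.

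Host neurons might also acquire GFP through fusion or material transfer. To explain this result, though, they would have to lie within the graft and carry enough label to fill long axons in several animals. Aspiration removed the resident neurons from that space, making this a remote explanation. The cavity could also reach the white matter, since mouse cortex is roughly a millimetre thick. That would shorten the journey and injure the tract locally, but fibres continuing into host callosum would still represent new growth, because dissociation strips the donor cells of any long processes.

The conclusion would therefore follow with high confidence, and the work can go ahead as planned. The risk of mistaking host fibres for donor axons is small given the continuity described. The result would show that embryonic donor neurons can extend axons into adult corpus callosum under these grafting conditions, which requires no evidence of synapses or correct targeting.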